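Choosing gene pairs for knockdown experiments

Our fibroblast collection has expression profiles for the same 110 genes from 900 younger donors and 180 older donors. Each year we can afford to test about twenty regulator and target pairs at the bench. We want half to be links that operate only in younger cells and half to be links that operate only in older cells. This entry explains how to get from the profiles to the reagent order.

The order depends on two rankings, each with its own resampling scheme. Comparing one fitted network per group wastes reagents, because weak shared links often appear only in the larger group.

1. Bootstrap each group, drawing 900 and 180 donors with replacement, and fit a causal network to every draw. Record each edge's frequency as fYoung and fOld.
2. Rank younger-only candidates by fYoung − fOld. Keep all 900 here, because downsampling usually loses more signal than it removes bias.
3. Repeatedly draw 180 younger donors without replacement and refit to obtain fMatched.
4. Rank older-only candidates by fOld − fMatched. Matching tends to lower the subtracted term at no cost to the older group's power, and generally ties or improves AUROC.
5. Simulate network pairs at our sizes to choose the algorithm and the cutoffs that maximize F1. Support comes mainly from sparse linear Gaussian networks, so use realistic distributions.
6. Because bench slots are scarce, also try fOld − fYoung in those simulations. It may give better precision.
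7. Order up to ten passing pairs per ranking. Scores are heuristic, so test each pair in both age groups.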